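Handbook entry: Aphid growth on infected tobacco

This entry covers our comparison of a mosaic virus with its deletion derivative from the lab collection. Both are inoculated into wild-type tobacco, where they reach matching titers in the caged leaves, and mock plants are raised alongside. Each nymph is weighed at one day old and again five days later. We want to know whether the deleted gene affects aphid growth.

1. Check the host and titer records. When a host mutation is used to equalize titers, it can turn feeding deterrence into toxicity, so similar weights may conceal a gene's effect. Our titers match in wild-type tobacco, so the ordinary comparison stands.
2. Calculate (ln final weight − ln initial weight)/5 for each nymph, to allow for starting size.
3. Average within plants, because the plant received the treatment.
4. Compare the viruses with each other and with mock. Report the differences as effects on growth, since that is what weighing measures.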